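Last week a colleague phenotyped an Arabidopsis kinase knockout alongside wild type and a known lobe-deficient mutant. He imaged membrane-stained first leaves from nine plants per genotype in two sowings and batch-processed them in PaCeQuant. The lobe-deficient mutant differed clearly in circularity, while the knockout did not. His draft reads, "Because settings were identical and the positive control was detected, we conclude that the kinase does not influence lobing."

The conclusion is premature. Identical settings do not guarantee equal detection, because large, intricate cells can be harder to segment. A knockout with extra lobes could lose enough of them to pass for wild type, while the simple cells of the control still stand out. This is a thinly documented risk, but his existing images can test it.

He should inspect overlays and count absent or fragmented cells in each genotype. The main revision is an independent sample. Working blind in ImageJ, he should outline all complete, in-focus cells along each field's diagonal, reaching 60 to over 100 per genotype per sowing across the nine plants.

He should compare area, circularity (4π × area / perimeter²) and solidity (area / convex hull area) between methods, especially among the biggest, least circular cells. Comparing detected and undetected cells within the tracings will separate software losses from the diagonal's size preference.

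If detection is shape-dependent or the plant-level genotype estimates diverge, the traced measurements should replace the automated ones. He can report unaltered lobing only if the independent confidence interval excludes an effect large enough to matter.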